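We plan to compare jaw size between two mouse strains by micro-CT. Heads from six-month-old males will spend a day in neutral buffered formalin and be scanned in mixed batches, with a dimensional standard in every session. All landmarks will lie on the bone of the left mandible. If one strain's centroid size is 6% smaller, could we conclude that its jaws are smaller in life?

Most people would ask about scanner drift, but your standard and mixed batches cover that.

You are also inferring living dimensions from preserved material, which goes wrong when the structure is soft enough to contract. Embryonic mouse heads can lose 26–27% of linear size in Bouin's, requiring division by about 0.735. Formaldehyde–glutaraldehyde costs them only 2–8%, without guaranteeing shape. Reports conflict, so check those figures if you ever measure embryos.

Your landmarks, however, all sit on a single mature bone. Its mineral makes it rigid, and a day in neutral formalin neither decalcifies it nor appreciably changes its dimensions.

Analyse the sizes as measured, with each mouse as a replicate. If the confidence interval supports the difference, you can conclude that males of that strain have smaller mandibles in life at this age.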